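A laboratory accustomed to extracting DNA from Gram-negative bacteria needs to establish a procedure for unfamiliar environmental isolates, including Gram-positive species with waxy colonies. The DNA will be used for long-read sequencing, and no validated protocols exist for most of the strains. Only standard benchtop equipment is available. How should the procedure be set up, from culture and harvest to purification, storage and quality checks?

Use gentle enzymatic lysis, piloted on a few difficult isolates alongside a familiar Gram-negative control.

- Harvest 5 to 10 ml of young, pure culture, wash, and freeze spare pellets. Tween 80 (0.05%) reduces clumping. Identify isolates by 16S first, since waxy strains may be pathogenic.
- Digest with 20 mg/ml lysozyme at 37 °C for one hour to overnight, then with proteinase K and 1% SDS at 55 °C. For resistant strains, add mutanolysin or grow with 1% glycine. Zymolyase with mixed detergents and DTT can open Corynebacterium glutamicum, possibly through the protease it contains. It is unproven in related species, so pilot it on stubborn ones with and without the enzyme. Brief bead beating is the fallback, at the cost of read length.
- Treat with RNase, remove polysaccharides with CTAB/NaCl, extract with chloroform in a hood and precipitate with isopropanol. Avoid vortexing.
- Dissolve overnight in Tris (pH 8) and refrigerate, freezing aliquots for longer storage.
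- Aim for 1 µg by fluorometry, A260/280 near 1.8, A260/230 around 2 and fragments above 20 kb.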